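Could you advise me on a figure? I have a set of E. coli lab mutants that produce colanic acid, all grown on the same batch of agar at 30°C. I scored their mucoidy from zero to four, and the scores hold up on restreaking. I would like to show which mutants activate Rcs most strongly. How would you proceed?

Present those scores only as colony descriptions. They may largely reflect released polymer, so a low scorer that retains its capsule could be your most activated mutant. To find out, sample exponential and stationary cultures in matching broth at 30°C. Quantify *wza* and *rprA* by RT-qPCR against 16S rRNA, then against the parent. Before collecting cells, spin 1 ml at 3,300 × g for 10 minutes. If the liquid remains cloudy, include it in the extraction, or you may lose the cells you want. Until then, label activation as unranked.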